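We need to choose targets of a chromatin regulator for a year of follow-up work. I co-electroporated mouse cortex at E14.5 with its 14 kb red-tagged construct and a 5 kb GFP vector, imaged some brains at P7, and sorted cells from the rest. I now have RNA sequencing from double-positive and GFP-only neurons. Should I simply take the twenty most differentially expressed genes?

Hold off, because that ranking may reflect birthdate. Despite what dilution suggests, large plasmids preferentially label younger, superficial neurons. Small ones also reach older, deeper cohorts, probably by traveling farther through the progenitor zone. Maturation and layer genes could therefore masquerade as targets.

Compare the two populations' pial distances within each imaged brain, since this bias is only thinly characterized. Then repeat with reporter, regulator and inactive control plasmids matched for length and supercoiling. Sort reporter-positive cells from regulator and control animals, and pursue the genes that still differ.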